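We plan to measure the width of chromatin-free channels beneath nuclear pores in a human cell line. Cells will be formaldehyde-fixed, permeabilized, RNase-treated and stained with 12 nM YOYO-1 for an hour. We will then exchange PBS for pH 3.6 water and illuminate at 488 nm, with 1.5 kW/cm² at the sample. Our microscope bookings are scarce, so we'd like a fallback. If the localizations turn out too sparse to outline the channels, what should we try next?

Most people would blame the laser, but your intensity is already within the 1–2 kW/cm² that this method needs. Look instead at the step that takes the specimen to its working conditions in one jump. Two samples in much the same final conditions can differ according to how quickly they got there, and being fixed doesn't exempt them.

A jump to pH 3.6 gives few localizations, high background and fast bleaching. It also does something you might never notice: within ten minutes the nuclei lose about 40% of their volume. That is the opposite of what osmosis would suggest for water, and it has no established explanation. Pooling more frames or more cells might eventually outline your channels, but you would be measuring them in contracted nuclei, and could well report them as too narrow.

Try slow acidification, and make it your first choice, since it both improves the data and greatly lessens the distortion. After staining and washing, seal the cells in new PBS containing 10% glucose, 40 µg/ml catalase and 0.5 mg/ml glucose oxidase. The enzyme removes oxygen and gradually makes gluconic acid. A companion sample should pass below pH 4 at around three hours and level off near 3.7 by five, so seal well ahead of your booking. Don't save time with buffer that has already soured, as that restores the jump. Begin recording when about a fifth of the fluorescence remains and single flashes stand apart.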